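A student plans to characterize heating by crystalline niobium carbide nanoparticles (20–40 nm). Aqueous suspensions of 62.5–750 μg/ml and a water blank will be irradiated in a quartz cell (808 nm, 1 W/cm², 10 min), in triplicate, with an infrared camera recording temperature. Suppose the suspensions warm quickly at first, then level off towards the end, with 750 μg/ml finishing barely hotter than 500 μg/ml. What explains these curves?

The two kinds of levelling off involve different balances. Over time, the particles absorb light and supply heat at a nearly constant rate. Initially the suspension is at room temperature and loses almost nothing, so it warms quickly. As it gets hotter, losses through the cell walls, to the air and by evaporation grow until they match the input. For a millilitre or so, a time constant of several minutes is a reasonable rough estimate, which fits flattening near ten minutes.

Across concentrations, the limit is the light available. Neglecting scattering, the absorbed fraction is 1 − 10^(−A), where A is the absorbance at 808 nm. If 500 μg/ml had an absorbance of 1, for illustration, it would already capture 90% of the beam, and 750 μg/ml would capture about 97%. Half as much material again would then give only about 8% more temperature rise. Such absorbances are quite plausible for a dark, metallic carbide over a centimetre path.

You might wonder whether the particles are degrading or settling. Either would have to remove much of the absorption within ten minutes. Crystalline niobium carbide should be stable at these temperatures, and dispersed 20–40 nm particles settle negligibly in that time. Heavy aggregation would probably show as visible sediment. The camera also reads the surface of the quartz or liquid, which can shift absolute temperatures somewhat, but with fixed geometry it is unlikely to create either pattern.

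The curves are therefore best explained by ordinary photothermal heating approaching a steady state, with nearly complete absorption of the beam at the highest concentrations. The small gap between 500 and 750 μg/ml does not imply that the particles convert light less efficiently. To quantify this, have the student measure absorbance at 808 nm and record a cooling curve. The blank-corrected plateau rise should scale roughly with the absorbed fraction.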